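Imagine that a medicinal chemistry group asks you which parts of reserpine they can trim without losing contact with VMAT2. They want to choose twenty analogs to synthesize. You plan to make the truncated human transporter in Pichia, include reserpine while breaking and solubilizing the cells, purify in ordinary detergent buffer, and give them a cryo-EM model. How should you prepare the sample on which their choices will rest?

The chemists need to see drug in the pocket, so give the protein more reserpine once it is pure: 100 micromolar, two hours, on ice.

Why bother, with an inhibitor famous for never letting go? Because in this system, supplying it only during extraction gives you an empty transporter facing the lumen. Whether it loads badly or leaves along the way is unsettled. Supply it after purification and you get the bound, cytoplasm-open state, with no proton gradient required. Dock your analogs into the first model and you would be designing against the wrong conformation.

And the column can fool you. Early reserpine sends part of the VMAT2 into a heavier peak, which looks like a drug-bound oligomer. That extra mass is the yeast's cytochrome c oxidase. Keep the complex, and the early dose that produces it, since it reconstructs far better than VMAT2 alone.

Labs don't all get the same result, so measure specifically bound radiolabel per transporter on either side of your second dose. Then choose the twenty analogs from the map that shows reserpine density.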